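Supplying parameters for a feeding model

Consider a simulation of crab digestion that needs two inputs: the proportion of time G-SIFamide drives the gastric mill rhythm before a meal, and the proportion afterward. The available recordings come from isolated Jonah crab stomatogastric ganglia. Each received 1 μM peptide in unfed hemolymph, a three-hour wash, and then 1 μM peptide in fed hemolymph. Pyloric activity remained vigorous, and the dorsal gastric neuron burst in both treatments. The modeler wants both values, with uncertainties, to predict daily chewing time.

These recordings can supply only the unfed value. The first treatment desensitized the gastric mill response, and most of that response should be presumed lost even after hours of washing. Fitting both values could produce a model in which meals falsely suppress chewing. Pyloric responses and dorsal gastric (DG) bursting can persist in a desensitized ganglion, so neither demonstrates recovery.

The fed value requires new ganglia. Run new unfed preparations alongside them so that feeding state is not confounded with date.

1. Allocate each ganglion randomly to one donor type, either fasted for at least 24 hours or fed an hour before bleeding.
2. Desheathe the ganglion, build a 300–500 μL petroleum jelly well, and allow 30 minutes after severing descending inputs. Replace the contents three times per change. Treat controls alike, because standing solution warms by as much as 3°C.
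3. Apply saline and then 1 μM peptide in saline, each for 15 minutes. This dose leaves the later response intact, whereas 10 μM must be reserved for other ganglia.
4. Wash with flowing saline for 60–90 minutes.
5. Apply fresh, chilled hemolymph for 15 minutes, which should slow the pyloric rhythm without starting the gastric mill.
6. Follow immediately with that hemolymph plus newly added 1 μM peptide for 15 minutes. Only this exposure supplies the parameter.
7. Omit the opening minute and grade four 200-second segments as rhythmic, irregular, or nonrhythmic. The rhythm consists of inferior cardiac bursts of one second or more, pyloric interruptions, and coordinated lateral gastric, anterior median, and DG firing. Requiring strict alternation would miss real episodes.

Divide each ganglion's rhythmic segments by four, average within groups, and obtain uncertainties by resampling whole ganglia. Use counts of long inferior cardiac bursts as a second measure. Carry the intervals through the simulation, since the feeding difference is not firmly established and isolated ganglia only approximate the intact animal.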